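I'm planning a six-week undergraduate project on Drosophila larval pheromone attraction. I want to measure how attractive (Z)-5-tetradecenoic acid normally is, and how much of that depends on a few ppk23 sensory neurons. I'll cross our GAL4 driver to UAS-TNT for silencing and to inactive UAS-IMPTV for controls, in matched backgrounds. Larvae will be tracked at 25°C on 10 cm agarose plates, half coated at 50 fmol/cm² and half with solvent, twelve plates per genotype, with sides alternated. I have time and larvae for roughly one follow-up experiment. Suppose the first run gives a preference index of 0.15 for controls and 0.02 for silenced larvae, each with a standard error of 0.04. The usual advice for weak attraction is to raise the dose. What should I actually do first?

Let's see what we would have. Controls are nearly four standard errors above zero, so there is attraction. The difference between genotypes is 0.13 with a standard error of about 0.057, which is suggestive but leaves the fraction due to these neurons very uncertain. Alternating sides deals with a fixed room bias, the solvent half deals with the vehicle, and matched backgrounds make an incidental difference between the two crosses less likely.

Raising the dose makes sense if 0.15 is weak because the stimulus is weak. But attraction need not keep rising with concentration, and a higher dose could recruit other neurons, changing the dependence we want to measure. More importantly, we haven't shown that 0.15 is the normal response at this dose.

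Our only measure of normal comes from larvae carrying a driver and expressing an inactive toxin in the very neurons under study. That is a good control for the toxin's catalytic activity, but it is not necessarily an unaffected animal. The insertions, the shared background or the expressed protein could reduce attraction, and matching the crosses would hide that. We have no evidence that this has happened, but if it had, we could raise the dose, obtain a tidy separation and still report the wrong normal attraction.

Ordinary larvae would separate these explanations. If wild type also gives about 0.15, the modest response belongs to the assay at this dose. If it responds much more strongly, our control is an unsuitable baseline. Larvae from the driver crossed to the background strain would then help us tell whether the inactive toxin transgene contributes.

I would spend the follow-up at the same 50 fmol/cm², running wild type and driver-only larvae alongside both original genotypes, with as many plates as we can manage. I can't predict whether the control is impaired, but I'm fairly confident this is the best use of the run, because it measures normal attraction and replicates the silencing result together.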